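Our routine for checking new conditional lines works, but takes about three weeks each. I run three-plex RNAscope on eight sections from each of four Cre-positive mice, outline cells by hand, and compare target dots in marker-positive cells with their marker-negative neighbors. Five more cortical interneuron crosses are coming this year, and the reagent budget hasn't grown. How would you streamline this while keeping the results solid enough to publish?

I'd cut to three sections per mouse, automate the outlining, and spend some of the savings on Cre-negative floxed littermates. Neighbors alone are an incomplete control, because germline or off-target deletion can lower their signal too while leaving a convincing difference.

Start each cross with a deleted-allele PCR on ear or tail DNA to catch germline recombination before using any probe. Then run four mutants and three controls, which takes 21 sections instead of 32. Mice are your replicates, so extra sections add little, and you can confirm that by subsampling an old dataset. Mount hemisections from both genotypes together inside a small barrier to save reagent, and run positive and negative control probes once per batch.

Segment on DAPI in QuPath, or Cellpose if nuclei are crowded, expand the outlines by about 2 µm, and count dots with fixed imaging and detection settings. Validate against roughly 100 hand-scored cells, then spot-check each line blind. Aim for 50 to 100 marker-positive cells per mouse, adding sections for rare subtypes, and report dots per cell by mouse for both populations in both genotypes.

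Make sure each probe sits within the floxed region, using BaseScope for short exons. Where you have a knockout-validated antibody that labels cell bodies, immunostaining is cheaper still.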